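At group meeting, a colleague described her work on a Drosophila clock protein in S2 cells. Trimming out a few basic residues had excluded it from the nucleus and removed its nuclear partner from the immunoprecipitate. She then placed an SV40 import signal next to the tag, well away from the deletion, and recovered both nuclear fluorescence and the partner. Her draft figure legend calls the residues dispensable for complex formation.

The legend should say that their binding role is unresolved. Her rescued protein still contains a basic motif, which might do the original's binding job despite its distant location.

She should align the native residues to the four-position classical monopartite core and mutate the third alone, since importin depends on it least. She needs an alanine version and a milder one, both without SV40. After confirming that they are nuclear, she should immunoprecipitate them alongside wild type and the deletion. Losing the partner would reveal a contribution beyond import. Keeping it would show only that those replacements are tolerated.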